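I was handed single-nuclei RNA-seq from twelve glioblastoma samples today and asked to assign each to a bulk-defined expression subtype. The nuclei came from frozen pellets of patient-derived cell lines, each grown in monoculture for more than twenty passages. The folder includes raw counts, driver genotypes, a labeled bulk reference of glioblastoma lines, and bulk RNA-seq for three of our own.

My first thought is to sum all the nuclei in each sample. Is there any reason not to? With surgical tissue I would sum only neoplastic nuclei, because normal cells are recovered in proportions that need not match their contribution to bulk RNA, and they can steer the profile toward the wrong subtype.

These pellets, though, are long-established monocultures. They contain no microglia, vessels or surrounding brain to remove. A malignancy filter would only discard tumor nuclei whose copy-number signal happened to be noisy.

So I will sum raw counts from every nucleus that passes ordinary quality control. I still need to quantile-normalize to the reference's log scale and correct platform offsets with genotype accounted for. After that I will center the classification genes to match the reference, project into its existing embedding, and label each line from its neighbors.

Reports on transferring bulk labels to nuclear data are mixed, so I will confirm that our three paired lines land near their own bulk profiles.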